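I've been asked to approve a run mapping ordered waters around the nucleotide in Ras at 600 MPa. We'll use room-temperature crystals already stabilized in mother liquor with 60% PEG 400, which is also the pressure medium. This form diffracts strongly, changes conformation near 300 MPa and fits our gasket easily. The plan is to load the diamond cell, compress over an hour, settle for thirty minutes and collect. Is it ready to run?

Osmotic shock on loading is the obvious worry, but the crystals are already at home in that medium.

What holds my attention is that the route crosses a structural change, and all the waiting comes afterwards. Molecules packed in a lattice probably need a long time to switch together. If hurried, they may end up in assorted shapes that no longer repeat regularly.

We only care about waters, but our crystal still has to get past 300 MPa. On a continuous ramp Ras loses diffraction there, so we'd have no map, and might decide that 600 MPa is beyond its reach. I can't count on the settling period to repair it.

The plan needs an overnight stop well below the transition. I'll bring the crystal to about 200 MPa and leave it for 12–16 hours, keeping it even if the spots weaken. Next morning I'll recheck the pressure and climb by 50 MPa every 5–10 minutes, a sensible though untested pace. We'll collect at 600 MPa once pressure and cell dimensions are steady.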